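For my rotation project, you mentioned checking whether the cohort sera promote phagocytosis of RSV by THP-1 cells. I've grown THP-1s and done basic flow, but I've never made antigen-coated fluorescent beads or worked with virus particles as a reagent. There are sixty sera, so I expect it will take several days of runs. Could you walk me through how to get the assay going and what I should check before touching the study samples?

I'd use fluorescent beads coated with stabilized prefusion F, which are more reproducible than virions and need no virus handling. This measures F-specific phagocytosis, so check that suits your project. Allow about two weeks for setup.

1. Get biotinylated prefusion F, ideally Avi-tagged to spare its epitopes. Incubate 10 µg with 10 µL of 1 µm fluorescent NeutrAvidin beads overnight at 4 °C in the dark. Wash twice and resuspend in 1 mL PBS with 0.1% BSA. Make biotinylated BSA control beads too.
2. Confirm coating by flow using D25, which is prefusion-specific, and palivizumab, which binds both forms.
3. Mix 10 µL beads with 10 µL diluted serum in a round-bottom plate for two hours at 37 °C, then wash.
4. Add 25,000 undifferentiated THP-1 cells in 200 µL medium. Keep stock cultures below a million per mL and mycoplasma-free, since their condition affects uptake.
5. Incubate at 37 °C, comparing four hours with overnight in your pilot. Wash, fix and acquire at least 3,000 single cells.
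6. Multiply the percentage of bead-positive cells by their geometric mean fluorescence, then subtract the no-serum score.

Pilot with spare sera diluted from 1:50 to 1:31,250 in fivefold steps, and choose two dilutions on the descending part of the curve, because concentrated serum can suppress uptake. Use pooled serum or palivizumab as your positive and IgG-depleted serum as your negative, since virtually all adults have RSV antibodies. Fc blocking should reduce the signal, as should a 4 °C incubation if beads are really being internalized.

Start the cohort once positives are several times background and replicates agree within about 20% on two separate days. Heat-inactivate all sera alike (56 °C, 30 minutes), run duplicates, and put a reference pool on every plate. Randomize groups across days, keeping each participant's samples together, and use one bead batch within about a week.

If G antibodies matter, add G-coated beads before attempting labeled virions, which need BSL-2 training. Virions, at least of strain A2, can also lose most of their prefusion F after sonication or a few days at 4 °C, so later runs could miss prefusion-specific antibodies. If you do use them, harvest without sonicating, use them that day or lightly fix one fresh batch (titrating around 0.05% formaldehyde), and check D25 against palivizumab binding on each run day.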